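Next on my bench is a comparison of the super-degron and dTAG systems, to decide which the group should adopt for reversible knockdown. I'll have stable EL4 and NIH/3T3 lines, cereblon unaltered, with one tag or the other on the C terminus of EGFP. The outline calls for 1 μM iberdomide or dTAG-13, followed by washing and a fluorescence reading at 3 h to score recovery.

Matching the concentrations won't make this fair. With 1 μM iberdomide, or even 0.1 μM, the super-degron signal is up 3 h after washing and down again by 6 h, so I'd be scoring a temporary rebound. Around 10 nM knocks it down at almost the same speed and lets it settle near 70% of its initial brightness.

I'll read both systems against identically washed vehicle controls at 0, 3, 6 and 24 h. The dTAG arm will get its own dose check, and I'll run the super-degron arm at 10 nM.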